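A hasty reader, seeing a yeast mutant import proteins normally into its peroxisomes, would call the mutated motif dispensable. But the import carrier, Pex7, is so plentiful that delivery survives a serious fault, which shows once the carrier is made scarce.

Likewise, a mouse brain region can stain almost normally for a receptor's RNA after a targeted deletion has removed the receptor from many neurons. The stain is nonlinear, and positive cells probably conceal their neighbours. In both cases, partial function passes for full function.

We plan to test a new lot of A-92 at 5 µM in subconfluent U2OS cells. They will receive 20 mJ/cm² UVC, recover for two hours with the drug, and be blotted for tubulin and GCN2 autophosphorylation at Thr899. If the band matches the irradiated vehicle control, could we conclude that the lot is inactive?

That would treat an undiminished signal as undiminished activity, which fails whenever a remnant can supply the whole signal. Thr899 corresponds to the import or the stain, and the drug to the mutation. Possibly a trace of kinase activity maintains the band, and we would reject a good lot.

A-92 can leave Thr899 phosphorylated while blocking phosphorylation of the substrate eIF2α. Not every lab finds this, so check before judging:

1. Treat irradiated and unirradiated cells with vehicle or doubling doses from 1.25 to 20 µM.
2. Blot phospho-eIF2α (Ser51), total eIF2α and tubulin, and calculate the phosphorylated-to-total ratio.
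3. Exclude doses that raise this ratio without UVC.
4. Use the lowest remaining dose that holds irradiated cells near baseline, however dark Thr899 remains.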